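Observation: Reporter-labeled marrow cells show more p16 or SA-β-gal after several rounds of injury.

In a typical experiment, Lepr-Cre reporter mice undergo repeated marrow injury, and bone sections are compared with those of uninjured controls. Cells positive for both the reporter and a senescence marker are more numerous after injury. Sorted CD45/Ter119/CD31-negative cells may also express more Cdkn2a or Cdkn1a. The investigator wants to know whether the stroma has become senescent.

Explanation: These data can arise when repeated injury turns stromal cells into adipocytes. The reporter is inherited, so the new fat cells remain labeled, and they can carry most of the senescence staining. Their narrow cytoplasm and compressed nuclei are easily mistaken for adjacent stroma, which makes a combined count overstate stromal senescence. Sorted-cell qPCR offers no safeguard, as it measures a mixture from which most mature adipocytes have disappeared. Single-cell sequencing can overlook them too.

Action: The essential correction is to establish each cell's present identity.

1. Combine each marker with perilipin and LepR antibodies, on adjacent sections if necessary. Resolve the ownership of positive nuclei in z-stacks.
2. Divide labeled cells into adipocytes, perilipin-negative LepR-positive stromal cells, and all others.
3. Tally all cells (N) and marker-positive cells (P) per marrow area for each category in each animal.
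4. Calculate the share, P/ΣP, and the rate, P/N. The first shows where the signal lies, and the second shows how commonly a category is positive.
5. Compare abundance and rate against controls within each sex, since females can build up more fat and more positive cells.
6. Where feasible, verify the result in separate p16-creER reporter animals, dosed with tamoxifen two days before collection and stained for perilipin and LepR.

Interpretation: A larger adipocyte population with the same rate means that the tissue's composition has shifted. Do not claim increased stromal senescence unless the rate rises within stroma itself. While co-staining is pending, describe increased senescence-associated markers in Lepr-lineage cells and name adipocytes as the probable source.

Cautions: Support comes from a single mouse model, so determine the proportions in your own tissue, especially if it is aged, irradiated, or lean. A few stromal cells may still be senescent. Staining establishes neither functional senescence in adipocytes nor harm to repair. Assess stromal colony formation and osteogenesis directly, because both can decline with little marker expression.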